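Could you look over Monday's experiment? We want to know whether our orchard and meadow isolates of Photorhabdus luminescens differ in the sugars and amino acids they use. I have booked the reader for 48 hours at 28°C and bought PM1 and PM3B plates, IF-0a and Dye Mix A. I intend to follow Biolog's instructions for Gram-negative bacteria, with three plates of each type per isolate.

The IF-0a on your order is the concern, because it reportedly suppresses growth and respiration in Photorhabdus and could hide differences between your isolates. Substitute M9 salts made without ammonium, keeping the dye. Strains examined so far could not use inorganic nitrogen either, so give PM1 0.05% w/v Casamino Acids. Supplement PM3B with only 20 mM D-mannose, and use glutamine as its positive control. Few strains have been examined, so first try both fluids with equal cells and dye and both supplements. Weaker color in IF-0a points to inhibition.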